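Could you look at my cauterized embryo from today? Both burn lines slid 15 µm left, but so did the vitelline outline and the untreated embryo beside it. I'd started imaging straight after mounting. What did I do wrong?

Nothing you describe suggests a bad burn. The vitelline outline and the neighboring embryo moved too, so the whole sample drifted, most likely as the fresh mount settled.

- To rescue today's movie, register it in Fiji using translation only, with the vitelline outline as your reference so that you don't subtract real tissue movement.
- Then check the burns. If they stay put relative to the outline while nearby cells move, they held.
- Next time, clip the slide firmly and let it settle on the stage for 5 to 10 minutes, picking slightly younger embryos to allow for the wait.

If drift continues beyond that, look for a loose holder, a sliding coverslip or changing temperature. Today's embryo should be usable as long as it stayed in focus.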